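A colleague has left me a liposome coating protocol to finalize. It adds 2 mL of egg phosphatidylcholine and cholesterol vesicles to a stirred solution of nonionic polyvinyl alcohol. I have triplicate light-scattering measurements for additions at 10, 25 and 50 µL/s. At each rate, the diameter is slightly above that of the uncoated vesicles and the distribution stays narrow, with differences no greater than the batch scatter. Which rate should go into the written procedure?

Is there any reason to distrust this agreement? There would be if charged vesicles were entering a polymer of opposite charge. In that setting, the earliest vesicles reverse sign and probably attach to later ones, so several gradual additions can match simply because they all aggregate. I would then need a near-instant injection into well-stirred excess polymer before dismissing rate.

Our polyvinyl alcohol is uncharged, though, and the vesicles are close to neutral. Coating cannot create positive and negative populations that attract one another. The small size increase and narrow distributions also give me no aggregation to explain.

I will therefore take the replicates at face value and choose on convenience. Addition time is volume divided by rate, so 2000 µL at 50 µL/s takes 40 seconds, which is short and easy to reproduce. I will specify that setting, list 10 to 50 µL/s as the acceptable range, and retain the present concentrations and stirring. Routine size and polydispersity checks against the uncoated stock will cover future batches.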